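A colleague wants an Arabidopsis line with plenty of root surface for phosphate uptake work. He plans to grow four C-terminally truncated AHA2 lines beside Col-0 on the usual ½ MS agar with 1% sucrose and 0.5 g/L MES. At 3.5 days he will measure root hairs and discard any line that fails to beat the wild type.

This screen could throw away the lines he wants. Their extra proton export acidifies the usual plates, making their hairs shorter than Col-0's, although they come out longer on 10 mM MES.

He should add plates at that concentration, keeping potassium equal and initial pH at 5.7 across both sets. He should then compare full-grown hairs on equally old seedlings and test for a line-by-buffer interaction across replicate plates. No line should be discarded until both sets are scored, and he should choose using the buffering his uptake work will have.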